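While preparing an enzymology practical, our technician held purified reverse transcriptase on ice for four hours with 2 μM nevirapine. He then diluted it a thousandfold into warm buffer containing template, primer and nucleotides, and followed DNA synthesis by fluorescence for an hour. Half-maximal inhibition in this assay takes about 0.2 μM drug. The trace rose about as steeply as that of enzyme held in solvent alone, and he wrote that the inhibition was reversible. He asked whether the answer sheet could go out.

Send it out, using the ordinary ratio of treated to control slopes as the measure of recovery. Caution is needed when nevirapine is removed from cells by a medium change, because viral cDNA synthesis can stay low for hours, possibly through retained drug, particle decay or cellular responses. This reaction contains purified enzyme, with no cells or particles, and its residual drug is known. Dilution leaves 0.002 μM, giving an expected relative rate of 1/(1 + 0.002/0.2), or about 99%. His matching slopes support reversibility just as he says.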